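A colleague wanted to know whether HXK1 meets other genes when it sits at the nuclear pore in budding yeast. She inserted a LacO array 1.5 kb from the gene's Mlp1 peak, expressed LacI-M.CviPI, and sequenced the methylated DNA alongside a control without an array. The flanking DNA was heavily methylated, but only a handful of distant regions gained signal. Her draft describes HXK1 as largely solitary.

That conclusion is premature. An array within about 3 kb of a pore attachment site can detect several-fold to over tenfold fewer distant contacts than one 6–9 kb away, probably because tethered chromatin explores little space. Nearby DNA gets methylated either way, so her strong flanking signal offers no reassurance. She should rebuild the strain with the array about 7–9 kb from the nearest Mlp1 peak, checking both directions, and repeat the measurement. Each count should appear with its distance. Until then, the short list may simply reflect placement.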